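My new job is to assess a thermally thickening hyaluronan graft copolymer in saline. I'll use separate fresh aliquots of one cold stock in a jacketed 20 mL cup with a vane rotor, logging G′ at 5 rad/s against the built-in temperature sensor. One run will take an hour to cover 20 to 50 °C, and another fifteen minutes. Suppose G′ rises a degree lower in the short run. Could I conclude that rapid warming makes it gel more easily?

Leftover associations from an earlier heating would be the usual objection, but each run gets a fresh aliquot.

What bothers me is that the variable I'm changing also acts on my measuring device. Sensors take time to warm, just as samples do, and any mismatch in their delays becomes a temperature error proportional to the heating rate. My instinct says that lag can only make things read high, but that assumes the sample is the slower of the two.

My rates are 0.5 and 2 °C/min. A sensor forty seconds behind the liquid would read about 0.3 °C low in one and 1.3 °C low in the other. That would supply the entire degree, and I'd be crediting the polymer with the instrument's behaviour.

Fast heating can lower the apparent onset of poly(N-isopropylacrylamide) in a cup and bob, possibly in just this way. The record across labs is mixed, and my vane cell may differ, so I have to check before concluding anything. I'll add runs at 0.2 and 1 °C/min, compare the sensor with a fine thermocouple in the liquid clear of the vane, and quote the slow-rate plateau. Since the upturn may precede both gelation and clouding, I'll report it only as an onset, and locate gelation separately by finding a frequency-independent tan δ in isothermal sweeps.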